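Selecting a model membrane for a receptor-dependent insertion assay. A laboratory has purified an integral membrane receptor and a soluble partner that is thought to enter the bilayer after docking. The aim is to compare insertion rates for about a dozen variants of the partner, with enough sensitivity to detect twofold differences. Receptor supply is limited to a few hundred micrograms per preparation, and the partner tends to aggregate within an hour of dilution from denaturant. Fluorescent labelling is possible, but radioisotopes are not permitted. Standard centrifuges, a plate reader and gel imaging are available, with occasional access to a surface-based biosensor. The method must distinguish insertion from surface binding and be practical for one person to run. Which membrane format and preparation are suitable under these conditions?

Use extruded proteoliposomes of about 100 nm, with insertion followed by NBD fluorescence in the plate reader and validated by protease protection. They use little receptor, provide an enclosed compartment and allow measurements before the partner aggregates.

Start with 80:20 POPC/POPG, or a mixture resembling the native membrane, including any distinctive lipid the partner may need. A lipid that suits the receptor can still block the partner's insertion, and preferences are hard to predict, so test wild type in two or three lipids differing in headgroup and chains, with and without receptor. Include DMPC, held at 25 °C, particularly for a bacterial outer membrane receptor, and choose the lipid giving the clearest receptor-dependent signal.

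Extrude, saturate with detergent, add receptor at one per 2,000 lipids and remove detergent with polystyrene beads. For a 50 kDa receptor, 100 µg needs about 3 mg lipid and supplies up to 200 wells of 100 µl at 0.2 mM lipid. Check incorporation by flotation or pelleting and orientation by proteolysis, and prepare empty vesicles identically.

Label a single cysteine in the inserting segment with NBD, which brightens in the bilayer, and confirm that the labelled protein still works. Dilute the partner at least 100-fold from denaturant directly into vesicles, to about 20 to 50 nM, keeping residual denaturant and temperature constant. Read immediately for 20 to 30 minutes in low-binding plates. Compare initial rates in triplicate across two or three reconstitutions, normalising to wild type on every plate, which should resolve twofold differences.

Docking and aggregation can also brighten NBD, so include empty vesicles, partner alone and, ideally, a variant that docks without inserting. Confirm that the signal tracks a protease-protected fragment that disappears when detergent is added. Test two receptor concentrations as well, since a slow variant may simply bind poorly.

If labelling perturbs insertion or docking dominates the signal, use protease protection as the main assay, with five or six time points quantified on gels. Nanodiscs are better when access to both faces is needed, but offer little bilayer and no lumen. Reserve the biosensor for comparing docking affinities, because it cannot readily distinguish binding from insertion. Pilot the method with wild type and one defective variant before labelling all twelve.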